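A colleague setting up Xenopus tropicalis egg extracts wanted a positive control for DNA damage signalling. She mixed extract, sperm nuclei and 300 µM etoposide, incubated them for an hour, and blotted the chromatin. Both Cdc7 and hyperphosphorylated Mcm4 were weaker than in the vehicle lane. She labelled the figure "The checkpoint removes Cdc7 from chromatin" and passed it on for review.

Repeat this with etoposide added after nuclei have formed, about 30 minutes after the sperm. Present from the start, it traps topoisomerase II on decondensing chromatin, stunts nuclei and lowers Cdc7 binding independently of the checkpoint. Cdc7 is normally in excess, so the Mcm4 change probably needs both this shortage and checkpoint-driven dephosphorylation. Findings vary between labs and may not transfer to tropicalis. Check assembly by microscopy and compare early and late addition, with and without 5 mM caffeine. If Cdc7 stays low in caffeine, change the label.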